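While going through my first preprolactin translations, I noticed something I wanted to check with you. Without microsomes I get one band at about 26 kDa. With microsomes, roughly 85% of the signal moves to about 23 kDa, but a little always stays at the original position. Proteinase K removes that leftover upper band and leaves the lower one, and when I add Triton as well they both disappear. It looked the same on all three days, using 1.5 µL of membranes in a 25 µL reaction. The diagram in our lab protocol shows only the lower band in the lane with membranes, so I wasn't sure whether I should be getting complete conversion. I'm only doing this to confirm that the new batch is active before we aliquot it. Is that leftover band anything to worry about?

No, that leftover band is normal, and your batch is active. About 85% processing, reproduced on three days, is a good result for preprolactin. The protocol diagram is idealised, and real gels nearly always show some residual precursor.

Your controls show what they should:

- The shift from about 26 to 23 kDa means that signal peptidase has removed the signal peptide.
- Protection of the lower band from proteinase K means that mature prolactin is inside sealed vesicles.
- Digestion of the upper band means that it is precursor left outside the membranes.
- Loss of both bands with Triton confirms that protection depends on the membrane, rather than on the protein being protease resistant.

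Some precursor remains because preprolactin has to engage the membrane while it is still being made. A few chains miss that window and are finished in solution, where they can no longer be imported. More membranes might raise the percentage slightly, but they also tend to inhibit translation, so I would stay with 1.5 µL per 25 µL.

Go ahead and aliquot. Keep the membranes on ice and mix them gently as you dispense so that every tube gets the same amount. Make aliquots sized for one experiment, perhaps 10 to 20 µL, snap freeze them in liquid nitrogen and store them at −80 °C. When you need one, thaw it quickly and put it straight on ice. Avoid repeated freezing and thawing, which reduces activity and can make the vesicles leaky.

Save a gel image with the batch record, along with the membrane volume and percentage processed, as a benchmark if a later experiment misbehaves. If you are labelling with methionine, the mature band has lost the initiator methionine along with the signal peptide, so your uncorrected figure may slightly underestimate processing. Including a preprolactin reaction when you use the first frozen aliquot will confirm that the activity survived freezing.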